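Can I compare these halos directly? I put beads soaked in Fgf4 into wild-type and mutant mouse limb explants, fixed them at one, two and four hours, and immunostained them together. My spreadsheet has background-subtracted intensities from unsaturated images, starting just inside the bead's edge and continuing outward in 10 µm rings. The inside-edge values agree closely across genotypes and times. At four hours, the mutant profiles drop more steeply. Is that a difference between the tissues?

Yes, provided it holds across explants. This comparison goes wrong when one tissue drains its beads faster or destabilises the protein on them. A weak late halo can then reflect a failing supply, even though all the beads were loaded alike. Your inside-edge readings measure that supply directly, and they agree between genotypes throughout the experiment. You can therefore use the four-hour profiles as planned.

Scale everything to one reference, such as the mean innermost tissue ring of the one-hour wild types. Calculate the area under each explant's profile. Then fit log intensity against distance for an exponential, and against log distance for a power law, choosing the model that leaves less pattern in the residuals. Use the same model for both genotypes.

Compare areas and slopes with confidence intervals, treating each explant as one replicate. A smaller area means less detectable Fgf4 in the mutant tissue, and a more negative slope means a sharper decline with distance. Include the bead values in your figure so that readers can see the sources matched.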